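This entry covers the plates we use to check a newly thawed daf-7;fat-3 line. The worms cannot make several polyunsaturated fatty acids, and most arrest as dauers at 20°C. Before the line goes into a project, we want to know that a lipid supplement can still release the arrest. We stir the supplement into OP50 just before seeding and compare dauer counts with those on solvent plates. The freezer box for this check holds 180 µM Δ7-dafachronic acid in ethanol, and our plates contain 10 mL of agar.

1. Use the stock as it is. Chemical form becomes a concern when a free fatty acid, such as arachidonic acid, is mixed into the food at seeding, because it can fail where its methyl ester rescues. Dafachronic acid is a steroid hormone that works as the acid, so there is no ester to order.
2. Measure out 5 µL per plate. This gives 90 nM over the 10 mL of agar, which is the volume that defines the dose.
3. Mix it into the bacteria and seed at once, so that each lawn receives fresh hormone.
4. Seed control plates with bacteria containing 5 µL of ethanol, so that the solvent cannot explain a difference.
5. Keep cholesterol at 13 µM throughout, since a large excess relieves some of the arrest on its own.
6. Add 80–100 eggs per plate and count after 72 hours at 20°C, when dauers are readily told apart from developing worms.
7. Pass the line if the hormone clearly lowers the dauer fraction, because that shows the arrest can be rescued.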